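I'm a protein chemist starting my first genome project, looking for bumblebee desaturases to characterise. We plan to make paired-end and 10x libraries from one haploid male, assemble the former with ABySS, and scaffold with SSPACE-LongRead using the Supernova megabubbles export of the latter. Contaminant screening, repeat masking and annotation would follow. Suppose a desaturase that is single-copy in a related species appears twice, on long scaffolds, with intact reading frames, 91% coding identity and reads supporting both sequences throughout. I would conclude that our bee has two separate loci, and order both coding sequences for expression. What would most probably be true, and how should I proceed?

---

Could these be two alleles assembled separately? A haploid male has only one allele per locus. Bumblebees do sometimes produce diploid males, but 9% coding divergence would be extraordinary for alleles of an ordinary enzyme gene. I set that aside.

Could the pipeline have made a second copy? The megabubbles export writes alternative arms as separate records, and Supernova assumes a diploid genome. So the scaffolding guide could contain redundant regions. But what would false copies from one haploid animal look like? They should be identical or nearly so. Yours would differ at about ninety bases per thousand, with reads supporting both versions. Scaffolding orders and joins the ABySS contigs. It cannot create those differences in the reads.

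Might one sequence come from another organism? A gut microbe or parasite is unlikely to carry a desaturase that close to a bee's. DNA from a second bumblebee species could match that well, but trace contamination should give short, poorly covered fragments. One animal, long scaffolds and contaminant screening make this remote.

Is the related species a reliable yardstick? Its assembly may have collapsed or missed a copy, or the lineages may really differ. Insect desaturases are often gained and lost. Either possibility leaves the evidence in your bee intact, though it affects when you would date the duplication.

Will both enzymes work? Intact reading frames are encouraging, but they do not establish activity or different substrate preferences. Your expression experiments will address that.

I think it very likely that your bee would have two separate loci. Go ahead as planned and order both coding sequences.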